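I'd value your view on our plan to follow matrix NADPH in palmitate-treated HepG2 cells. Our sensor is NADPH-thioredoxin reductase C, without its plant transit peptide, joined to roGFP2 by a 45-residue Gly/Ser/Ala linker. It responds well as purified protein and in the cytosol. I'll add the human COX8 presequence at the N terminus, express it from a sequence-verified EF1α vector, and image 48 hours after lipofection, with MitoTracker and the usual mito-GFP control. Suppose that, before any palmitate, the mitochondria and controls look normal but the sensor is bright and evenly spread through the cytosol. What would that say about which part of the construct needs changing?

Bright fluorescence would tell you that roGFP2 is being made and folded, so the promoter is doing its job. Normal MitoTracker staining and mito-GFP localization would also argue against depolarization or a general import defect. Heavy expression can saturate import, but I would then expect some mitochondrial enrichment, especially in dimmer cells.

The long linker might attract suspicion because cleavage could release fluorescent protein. Your cytosolic response makes extensive cleavage unlikely, though an intact linker could still matter. Which parts of the construct have actually been shown to tolerate import? Your control vouches for a presequence carrying GFP, but a spacer that works in the cytosol has never faced that test.

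I would change that spacer first, from 45 residues to 30, and leave COX8 and the domain order alone. You couldn't work this preference out from the sequence or the image, as it comes from what was observed when this sensor was tested experimentally. The long version is liable to remain in the cytosol despite its presequence, while the shorter one reaches mitochondria and responds to NADPH about as well. Nobody knows why, and the evidence doesn't extend beyond this fusion, but it makes the linker your most likely problem.

Transfect the two versions in parallel and see whether only the shorter follows MitoTracker. Once it localizes, verify that it tracks a change in NADPH supply before starting the palmitate experiment.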